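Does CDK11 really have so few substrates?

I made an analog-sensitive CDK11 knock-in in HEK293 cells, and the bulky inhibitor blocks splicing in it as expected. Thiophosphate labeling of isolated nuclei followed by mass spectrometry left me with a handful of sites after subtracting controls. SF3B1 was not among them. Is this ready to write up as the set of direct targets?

Not yet. Missing SF3B1, a known substrate, suggests insufficient labeling, which a good inhibitor response does nothing to exclude. Overexpress tagged CDK11-AS on top of your knock-in, confirm the higher level on a blot, and show that it co-immunoprecipitates cyclin L. Then label again. This fix has little evidence beyond CDK12, so look for a clear rise in specific thiophosphate signal over your present line before paying for another run. See whether SF3B1 appears, and verify new hits by inhibiting the endogenous kinase, since an excess can label bystanders.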